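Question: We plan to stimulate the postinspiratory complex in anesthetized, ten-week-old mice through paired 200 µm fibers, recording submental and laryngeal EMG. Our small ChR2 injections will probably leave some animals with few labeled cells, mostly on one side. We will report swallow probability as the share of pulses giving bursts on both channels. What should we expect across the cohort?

Best answer: In some animals you will be driving just a fragment of a circuit that organizes a sequence. A fragment can be enough to activate the outputs while leaving their timing wrong. Your thinly labeled mice could therefore satisfy the two-channel rule without swallowing, making swallow probability look higher and more uniform than it is.

The provisional expectation at this site is that sparse, uneven expression can leave the submental channel active, but peaking after the laryngeal one. Both bursts stay inside the pulse and grow with it, possibly because the swallow generator is incompletely engaged.

Give that pattern its own category, alongside swallow, laryngeal activation and no response. Record water swallows for reference, then test five pulse lengths from 40 to 200 ms. Count a swallow only when the submental peak leads, activity outlasts short pulses, and duration barely changes with pulse length. Report mice with reversed responses separately.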